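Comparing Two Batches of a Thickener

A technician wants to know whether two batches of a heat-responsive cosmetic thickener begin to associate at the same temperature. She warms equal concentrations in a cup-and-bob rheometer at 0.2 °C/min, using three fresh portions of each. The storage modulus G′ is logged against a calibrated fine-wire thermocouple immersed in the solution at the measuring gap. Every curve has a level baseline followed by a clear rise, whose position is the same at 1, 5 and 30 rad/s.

A transition is assigned whatever temperature the sensor has when the sample changes. On a steady ramp, the reading therefore differs from the sample temperature by roughly the heating rate times (sample lag time minus sensor lag time).

This matters when heating is fast and the sensor is remote. One buried in the bob may trail the solution, making transitions appear too cold. The remedy then is to vary the rate, see which way the onset moves, and adopt its slow-rate plateau. Laboratories report mixed results, so test this on any such fixture you use.

Here, however, the temperature comes from a fast-responding thermocouple in the gently heated liquid itself. The two lag times are practically equal, and no correction or additional ramps are needed.

The technician should read the curves as usual. She extends the baseline and the initial rise, takes their intersection, and compares the batch means against the scatter among portions. She labels these values pre-gel onsets, because association can raise G′ before the solution gels or turns cloudy.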